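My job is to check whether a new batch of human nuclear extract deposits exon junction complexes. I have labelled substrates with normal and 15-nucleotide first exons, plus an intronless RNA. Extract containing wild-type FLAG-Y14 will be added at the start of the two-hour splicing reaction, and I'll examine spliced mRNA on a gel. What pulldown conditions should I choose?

Poor subunit exchange won't matter, since the bait is there during assembly.

My instinct is to be gentle, which can mean underrating a robust signal. Lactate sensors in fly brains remain informative after brief fixation, possibly because their shape holds. Similarly, the locked junction complex survives 1% Empigen BB without crosslinking, and passing up that detergent can let recruitment masquerade as deposition.

But that false signal arises when eIF4A3 is the bait and brings down stalled splicing complexes. I'm pulling on Y14, which leaves RNAs lacking a deposition site near background even in mild buffer. Empigen has nothing misleading to remove.

I'll use the ordinary buffer: 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. A competent batch should give recovery of normal spliced mRNA, with both controls near background.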